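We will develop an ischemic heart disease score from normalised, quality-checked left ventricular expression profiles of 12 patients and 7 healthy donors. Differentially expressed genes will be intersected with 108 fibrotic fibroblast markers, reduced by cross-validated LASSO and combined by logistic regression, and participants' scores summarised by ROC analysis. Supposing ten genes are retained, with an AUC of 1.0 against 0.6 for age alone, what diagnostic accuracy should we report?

I have 19 hearts, and their labels are used to find the differentially expressed genes, tune the LASSO and fit the logistic regression. The ROC curve then scores those same hearts. How surprising would perfection be if the genes carried no information?

With ten predictors and an intercept, roughly three quarters of arbitrary labellings of 19 points can be separated perfectly, and that is before choosing genes for their association with disease. So overfitting is easily large enough to explain the whole result. Restricting candidates to 108 markers narrows the search but leaves ample freedom, and cross-validating the LASSO penalty does not make the final scores held-out predictions. Complete separation also means that ordinary logistic coefficients have no finite estimate. Beating age tells me little, since a single prespecified variable has almost no opportunity to overfit.

I would still expect real signal, because ischemic ventricles are often fibrotic. But patient tissue typically comes from surgery or explants, whereas donor tissue has a different history of medication, death and procurement. Those differences can be substantial and survive normalisation, and fibrosis also accompanies nonischemic disease. Even an honestly estimated separation might therefore reflect damaged versus donor myocardium more than ischemic disease specifically.

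I would report no validated diagnostic accuracy from this analysis. The AUC of 1.0 can appear only as apparent training performance for an exploratory signature. For an internal estimate, I would repeat every step, including differential expression, inside nested cross-validation with a penalised final model, and compare it against the whole pipeline run on permuted labels. That estimate will be imprecise, since even seven correctly classified independent controls give a lower 95% confidence limit for specificity of about 59%. A diagnostic claim requires locking the genes, coefficients and threshold, then testing an independent cohort that includes nonischemic heart disease.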